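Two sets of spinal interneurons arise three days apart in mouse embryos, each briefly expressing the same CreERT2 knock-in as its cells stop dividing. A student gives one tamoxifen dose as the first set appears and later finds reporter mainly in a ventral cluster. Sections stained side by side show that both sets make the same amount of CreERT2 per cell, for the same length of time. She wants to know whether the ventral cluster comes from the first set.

Suppose cells recombine at rate kC(t)D(t), where C is CreERT2 abundance, D is active drug and k is a constant. The unlabelled fraction decays at that rate, so the labelled fraction is F = 1 − exp(−k∫CD dt).

An early dose can favour later cells when a rise in C outweighs the fall in D. Here both sets share the same level and duration of C, leaving only drug exposure to differ. After three days, D is much lower, so F is higher in the first set. She can assign the ventral cluster to it as usual.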